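Dear colleague,

A band near 33 kDa on an annexin A2 blot can hide two products. In cultures containing serum, plasmin and a second protease clip this protein at nearby places. Block plasmin and the band remains, inviting you to acquit an enzyme that really does cut.

Binding tests can fool you too. A piece of the protein Alix grips another protein, Gag, at two points. Break one grip and the pair still come down together, so the mutation seems harmless to binding. Each time, an untouched mechanism supplies the signal and covers for the missing one.

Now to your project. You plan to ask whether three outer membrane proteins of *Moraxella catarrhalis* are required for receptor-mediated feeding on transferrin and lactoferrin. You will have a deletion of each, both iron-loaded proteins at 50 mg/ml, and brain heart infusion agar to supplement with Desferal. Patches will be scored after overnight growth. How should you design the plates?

Your patch, like the band or the captured pair, says nothing about how it arose. The deletion is your blocked protease or broken grip. The cover probably comes from iron slipping off transferrin into other transporters, and it could make you dismiss a required protein.

Please do not settle for the lowest Desferal level that gives a clean background. At 20 µg/ml, cells without the receptor TbpA grow on transferrin as well as wild type does. Obtain that mutant and one lacking the lactoferrin receptor LbpA, and run both with wild type across 10–50 µg/ml. For each protein, accept only levels where its receptor mutant fails and wild type flourishes. Expect 30–50 for transferrin and 20–50 for lactoferrin, which holds iron more tightly.

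Unlike removing a binding site, adding chelator is graded, and too much exaggerates supporting roles. At 40–50 µg/ml, the accessory transporter CopB looks essential on transferrin. Test your three deletions at both ends of each range, keeping the receptor mutants in every run.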